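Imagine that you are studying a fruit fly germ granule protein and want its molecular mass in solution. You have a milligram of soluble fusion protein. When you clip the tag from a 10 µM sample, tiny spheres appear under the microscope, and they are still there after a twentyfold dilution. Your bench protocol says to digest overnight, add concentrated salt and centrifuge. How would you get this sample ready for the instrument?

Before you follow that protocol, ask where the spheres will go. If salt fails to dissolve them, they go into the pellet with your protein inside. Dilution has already failed at half a micromolar. Yeast Edc3 and Pat1 condense at similarly low concentrations and resist both salt and glycerol, but arginine dissolves them. It takes less at one hour than at one day, so remember two things above all: try arginine, and try it early.

Begin with small aliquots, leaving the rest tagged. Use 25 mM HEPES at pH 7.5, 150 mM sodium chloride and 0.5 mM TCEP, and cleave at your working concentration. Within an hour of seeing droplets, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, with equal protein in every tube. Run salt and glycerol beside these, and if salt works, use it.

Next, look under the microscope, spin, and run a gel. Your soluble fraction is the supernatant band divided by the band from the same volume before spinning. You want the smallest dose that recovers nearly everything.

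With only a milligram, I would confirm that the protease works in that dose and cleave there directly. Keep the additive in every column buffer and spin, since withdrawing it invites condensation again. You could instead purify through the droplets, provided a trial pellet redissolves. You would cleave without additive, pellet promptly, rinse briefly, resuspend at once and clarify, saving all fractions. A stronger stock may need extra arginine.

Measure that same day. For mass photometry, dilute at the last moment and give the blank and calibrants matching arginine. Compare two residual levels, because arginine can loosen native oligomers. Check mass, aggregation and ideally binding against never-condensed protein, since a clear solution can still be misfolded.

These doses are starting guesses, supported by imaging of only a few yeast proteins. Your gel must establish the yield, and old, fibrillar material may never come back.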